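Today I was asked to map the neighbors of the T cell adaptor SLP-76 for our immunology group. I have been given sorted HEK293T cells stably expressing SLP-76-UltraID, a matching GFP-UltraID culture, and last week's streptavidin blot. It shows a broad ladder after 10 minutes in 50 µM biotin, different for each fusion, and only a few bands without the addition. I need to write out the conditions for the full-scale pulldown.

How much biotin and time UltraID needs depends on the host cell. In expanded primary human T cells, the brief pulse can come up blank, and there I would start with 500 µM for 16 hours in normal medium. My bait is a T cell protein, but it is sitting in HEK293T cells, where the blot already shows good labeling. Going longer would blur timing and could add background. I'll use 50 µM for 10 minutes, wash, lyse and capture as usual, keeping the GFP and no-addition controls.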